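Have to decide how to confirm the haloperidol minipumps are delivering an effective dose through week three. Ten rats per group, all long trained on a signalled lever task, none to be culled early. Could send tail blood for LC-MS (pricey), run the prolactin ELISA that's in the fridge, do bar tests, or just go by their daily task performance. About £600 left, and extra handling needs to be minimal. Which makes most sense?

I'd run your prolactin ELISA rather than rely on the task. Sustained slowing or more missed signals would suggest an effective dose, but long-trained, cued responding can survive dopamine blockade, so normal performance tells you little.

Take one tail sample in week three. Prolactin varies with sampling stress, so bleed controls identically, at the same time of day. A rise shows D2 blockade only at the pituitary, so add three backups:

- Film home cage activity after dark against controls. It needs no handling and can fall while pressing holds, though tolerance can blunt both despite working pumps.
- Freeze spare plasma. Pay for LC-MS only if the results are unclear.
- Measure residual pump volume at removal and check for precipitate, since haloperidol can come out of solution.

I'd skip bar tests, which add handling and can be negative at effective doses.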